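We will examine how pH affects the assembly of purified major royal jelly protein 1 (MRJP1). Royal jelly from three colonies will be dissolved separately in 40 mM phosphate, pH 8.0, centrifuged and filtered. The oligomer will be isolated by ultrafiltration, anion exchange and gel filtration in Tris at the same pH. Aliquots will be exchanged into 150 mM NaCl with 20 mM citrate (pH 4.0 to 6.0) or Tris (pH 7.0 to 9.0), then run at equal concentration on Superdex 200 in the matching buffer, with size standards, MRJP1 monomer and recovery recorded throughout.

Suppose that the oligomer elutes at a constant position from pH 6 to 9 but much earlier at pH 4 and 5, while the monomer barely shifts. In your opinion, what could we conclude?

Earlier elution from Superdex 200 means a larger hydrodynamic size, provided that the column behaves the same way in each buffer. That is the main point to weigh, since both pH and buffer species change across the series, and either could alter interactions between protein and matrix.

The design deals with this well. The change from Tris to citrate falls between pH 7 and 6, where the oligomer does not move, whereas the shift occurs within the citrate series. The 150 mM NaCl suppresses most electrostatic interactions, and adsorption to the matrix would delay elution. The standards track column behaviour, and the nearly stationary monomer, which has the same MRJP1 surface chemistry, argues against both a column effect and general acid unfolding. Equal loading removes concentration as an explanation, and the recovery records will show whether the peak represents most of the sample.

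A large shift is therefore best explained by oligomers joining together. This is chemically reasonable, because MRJP1 is an acidic protein and loses much of its net negative charge as the pH approaches 5, reducing repulsion between particles. Since the monomer does not follow, the association appears to need something that the oligomer supplies, such as its arrangement of subunits or its partner peptide apisimin. Elution position does not reveal whether the larger species are ordered filaments or irregular clusters, and a peak in the void volume would give only a lower limit on size.

If the three colonies agree, we could conclude that the MRJP1 oligomer keeps a constant size from pH 6 to 9 and associates into substantially larger assemblies at pH 5 and below, with the transition between pH 5 and 6 under these conditions. As royal jelly is naturally near pH 4, the larger form is plausibly the one favoured in the jelly itself.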